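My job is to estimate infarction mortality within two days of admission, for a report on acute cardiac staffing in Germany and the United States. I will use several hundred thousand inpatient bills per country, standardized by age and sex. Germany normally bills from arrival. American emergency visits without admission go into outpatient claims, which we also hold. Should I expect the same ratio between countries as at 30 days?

A short window might seem to leave too few deaths, but files this large will supply plenty. More troubling is that I would measure a later fraction when much of the target comes off early. Whatever exits first is then mistaken for something that was never there. With some magnetic sorbents, an acetone wash releases fluorinated pollutants, probably by weakening hydrophobic attraction, so the extract collected afterwards can look misleadingly clean.

The American emergency department is my first wash. Its deaths can leave as outpatient claims, while their German counterparts stay in. They would make up a larger share of two-day deaths than of 30-day deaths, so I expect a wider apparent German excess, easily blamed on staffing.

Billing rules would be penalizing Germany for counting early deaths. I will add American deaths without admission, with infarction as first-listed diagnosis, to both numerator and denominator. Dropping same-day stays in both countries is the fallback, but sacrifices much of my window. I will check whether day-zero death shares converge after the addition, and report the ratios before and after.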